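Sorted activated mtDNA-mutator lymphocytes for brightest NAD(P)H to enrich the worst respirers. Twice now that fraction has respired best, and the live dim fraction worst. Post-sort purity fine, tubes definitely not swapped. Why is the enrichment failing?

Your gate is probably backwards. Acute inhibition makes healthy cells brighter, but lymphocytes with chronic mtDNA defects can stay nearly as dim as resting cells, even when they express activation markers. Total NAD(P)H fluorescence reflects cell size, mitochondrial content and pool size, all of which rise as healthy lymphocytes blast, so your bright gate favors the biggest, best-respiring cells.

Chronic defects don't dim cells in every system, so run three checks on yours:

- Plot NAD(P)H against forward scatter in your existing files. If they track together, sort within a narrow scatter gate, and normalize respiration to protein as well as cell number.
- Stain aliquots of each fraction for CD25, CD71 and subset markers. If they differ, sort within one subset and activation state, using dyes that stay out of the NAD(P)H channel.
- Read each fraction before and five to ten minutes after 1 µM rotenone or titrated oligomycin (1 to 10 µM), alongside resting and activated cells of both genotypes. Good respirers should brighten clearly, while defective cells should barely move. Keep glucose the same here and during sorting, say 10 mM, because it can change the gap.

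If the dim cells still respire worst after matching size and activation, they may have a depleted NAD(H) pool, which an extract assay can confirm.

Either way, you already have a reproducible enrichment, so I'd simply collect the live dim fraction and keep confirming it by oxygen consumption. Exclude early apoptotic cells with far-red annexin V, since they are dim yet pass viability gates, and collect into medium with 1 mM pyruvate and 50 µg/mL uridine so the worst respirers survive.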